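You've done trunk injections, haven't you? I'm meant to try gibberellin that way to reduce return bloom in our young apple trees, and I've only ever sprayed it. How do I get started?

I'm an AI, so I haven't done any myself, but I'd start with a small trial beside your usual spray. Injection rates for this purpose aren't well established, and young trunks are easily damaged.

Use GA4+7 or GA3 in a water-soluble formulation. Treat between petal fall and about four weeks afterwards, while next year's flowers are being induced. As an exploratory range, I'd try 5, 15 and 50 mg per tree in 20 to 50 ml, alongside vehicle-injected, sprayed and untreated trees. Allow five or six trees per treatment, matched for cultivar, girth and crop load, because fruit itself suppresses return bloom. Check whether you need trial approval, as spray labels generally don't cover injection.

On a mild morning, with the trees well watered, drill two clean holes about 3 mm wide and 10 to 15 mm deep between the graft union and lowest branches. Stagger them on opposite sides, since each feeds mainly the limbs above it. Fit snug ports immediately and deliver by gravity or a low-pressure syringe. Practise with dye on a spare tree, then cut it to see the spread.

For trunks under about 5 cm across, I'd stay with spraying, or use a cotton wick through a fine hole if stem delivery is essential. Tag branches now, record shoot growth, and count flower clusters per branch cross-sectional area next spring.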